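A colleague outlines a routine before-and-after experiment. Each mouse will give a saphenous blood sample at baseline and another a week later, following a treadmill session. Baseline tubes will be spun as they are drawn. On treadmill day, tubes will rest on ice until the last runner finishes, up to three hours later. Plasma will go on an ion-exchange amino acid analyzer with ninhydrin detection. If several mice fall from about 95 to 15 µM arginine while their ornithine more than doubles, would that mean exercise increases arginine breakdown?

Mouse whole blood that waits on ice for about two hours sometimes yields plasma with arginine below 20 µM and ornithine above 150 µM. The hold is the likely explanation, though an unproven one, and the probable route is plasma arginase converting arginine to ornithine. The proposed result would thus not show increased breakdown in the animal.

Using each mouse as its own control offers no protection, because only the second sample waits. Exercise and handling change together. Nor does the choice of analyzer help, since it measures whatever is in the plasma when it arrives.

The essential revision is to treat both days alike. Collect into EDTA, centrifuge each tube immediately, quick-freeze its plasma and store it at −80°C. Adopt the procedure in full, and expect it to avoid the extreme pattern. Stagger the treadmill starts to make time for it.

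If the schedule cannot allow this, run the following check before the main experiment.

1. Take enough blood to divide from several rested and several exercised mice.
2. Spin one half of each draw at once, and leave its partner on ice for the full three hours before spinning.
3. Note any hemolysis, and quick-freeze each plasma as soon as it is separated.
4. Put all the halves through the same analyzer run.
5. Compare the halves mouse by mouse, because some pairs may agree while others differ greatly.

If held halves have less arginine and more ornithine, a handling artifact is confirmed. If both halves are extreme, look to the animal, the draw or the assay. The delay is acceptable only when its effect in every pair is small relative to the exercise response of interest.

Should any blood already have been held, screening for very low arginine with high ornithine can find the worst samples but will miss partial losses. Validate those results against promptly processed samples or collect again, and do not apply a correction factor. I recommend approving the plan once treadmill-day samples are also spun and frozen as they are drawn.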